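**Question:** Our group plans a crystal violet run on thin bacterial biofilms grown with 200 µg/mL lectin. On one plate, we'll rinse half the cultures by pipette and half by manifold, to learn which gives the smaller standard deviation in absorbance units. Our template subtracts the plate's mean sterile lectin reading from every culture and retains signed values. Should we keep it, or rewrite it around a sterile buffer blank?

**Best answer:** You are borrowing a background from wells without cells, and that can mislead when cells change the background. Protein can stain more in sterile medium than in cultures, probably by coating the plastic. Subtracting it from treated cultures, while untreated ones lose a smaller blank, can therefore mimic inhibition.

For that error to matter, though, your conclusion must depend on the corrected level. Yours depends on spread, and every culture loses the same number. Subtracting a constant leaves a standard deviation exactly as it was, even when the constant is too large and some values turn negative.

Keep the template, since rewriting it would give an identical answer. Calculate the standard deviation for each rinsing method and compare them as planned.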